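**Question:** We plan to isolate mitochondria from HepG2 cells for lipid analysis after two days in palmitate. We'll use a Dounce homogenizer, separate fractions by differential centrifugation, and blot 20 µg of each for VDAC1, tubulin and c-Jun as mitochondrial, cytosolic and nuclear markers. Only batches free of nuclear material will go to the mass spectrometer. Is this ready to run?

**Best answer:** Look at how a batch gets rejected: one protein stands for a whole compartment. Markers earn their reputations in a limited range of settings, and elsewhere they may label something extra, which then gets counted as the expected thing.

Immunologists meet this when they remove neutrophils from mice with an antibody against Ly6G. In allergic lungs, many eosinophils carry Ly6G too and can disappear, probably through direct depletion, so neutrophils get credit for their work.

Your plan credits nuclei with all the c-Jun on the blot. Any belonging to mitochondria would exaggerate contamination and make you discard good batches.

In HepG2, c-Jun does reside in mitochondria, as does Jun-D, so neither band can establish nuclear carryover. Switch to histone H3, a structural part of chromatin, before you start. Your loading is fine, but H3 runs near 17 kDa, so keep the dye front on the gel and use a 0.2 µm membrane. Confirm a strong H3 band in the nuclear lane. Accept mitochondria with enriched VDAC1, faint tubulin, and H3 absent or barely visible on a long exposure. If H3 is obvious, repeat the low-speed spin or homogenize more gently.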